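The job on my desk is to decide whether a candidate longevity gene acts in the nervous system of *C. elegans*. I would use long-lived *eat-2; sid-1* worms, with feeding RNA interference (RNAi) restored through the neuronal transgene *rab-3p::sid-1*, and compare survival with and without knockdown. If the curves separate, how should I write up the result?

I cannot write "neurons only", since these worms also respond to RNAi in the intestine. I will put hatchlings on RNAi against the gut gene *elt-2*, beside empty vector, using my strain, its unrescued parent and an RNAi-competent control. Provided the control responds and the parent resists, poor growth in mine means gut knockdown.

Normal growth could hide a leak that starts later. I would then try measuring gut reporter silencing against the parent at my assay ages, subtracting autofluorescence and ensuring further loss is measurable. My wording stays "neurons, intestine or both" until the gut is ruled out.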